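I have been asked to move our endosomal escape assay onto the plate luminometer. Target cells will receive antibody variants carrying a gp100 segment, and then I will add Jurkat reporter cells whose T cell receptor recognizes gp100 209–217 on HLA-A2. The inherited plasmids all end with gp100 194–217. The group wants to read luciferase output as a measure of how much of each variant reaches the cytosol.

The usual shortcut is to end the fusion at the epitope, as these plasmids do, but that lets it load HLA-A2 from outside. My reporter cells will glow whichever way the epitope arrived, so changing instruments solves nothing.

I need to reclone first. Extending the native sequence to 230 or 233 adds 13 or 16 residues that the proteasome must remove. I will also try 224, but nothing shorter, since very short tails seem to be processed poorly. Those lengths are borrowed from one other epitope and need checking here.

I will give targets 0.2–1 µM fusion for either 3 hours at 4 °C or 18 hours at 37 °C, wash them, and add reporters. I want the brightest warm response with no cold response.

Before screening variants, I will confirm that an escape-deficient carrier and receptor-negative HLA-A2 cells stay dark, and that TAP knockout dims the signal substantially. For proteasome, ERAP1 and ER export inhibitors, I will read interferon-gamma from primary T cells, using pulsed minimal peptide as the control that should survive.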